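Blocking β-catenin production in sea urchin embryos is meant to reveal which genes need it. Yet a slightly late block leaves skeleton-forming genes active, because a brief burst of production is enough for them. What I take from this reading is that an easily satisfied output can't distinguish a little input from plenty.

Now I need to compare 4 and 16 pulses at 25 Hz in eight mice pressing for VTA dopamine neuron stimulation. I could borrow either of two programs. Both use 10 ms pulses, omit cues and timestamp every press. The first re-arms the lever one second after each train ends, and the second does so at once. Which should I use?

The second asks very little of each reward, so even a small one could give full output. Four pulses would be my brief burst, and rapid pressing my normal-looking gene expression. I could wrongly decide that twelve extra pulses add nothing. The embryos need an earlier block, whereas I need a more demanding test.

I'll start with the first program, since a 1 s lockout can separate these trains, probably because only longer ones sustain pressing across the gap. Labs disagree about waits: 3 s can suppress mice, though rats can manage 20 s. I'll therefore pilot 0, 1 and 3 s. I'll also try 5–10 presses per reward, which can separate frequencies in rats, while watching for collapsed responding.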